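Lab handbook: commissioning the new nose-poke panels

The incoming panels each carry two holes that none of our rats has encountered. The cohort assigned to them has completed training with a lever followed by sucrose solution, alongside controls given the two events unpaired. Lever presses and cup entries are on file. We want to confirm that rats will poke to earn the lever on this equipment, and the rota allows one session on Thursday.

1. Confirm the training reward, because it determines the booking. Ethanol cues call for about four daily tests, since their effect may show only on some later days and only in sign-trackers, the rats drawn to the lever. This cohort received sucrose. Food cues commonly work in one session, so keep Thursday's plan.

2. Remove the cup and install the panels without adding a habituation day. Food-cue procedures commonly describe none. Even for ethanol, masking by exploration is only a hypothesis, and a short preview guarantees no immediate preference.

3. Counterbalance the active side, so that a position bias cannot pass for learning.

4. Run once without sucrose, so that only the cue is earned. Active pokes extend the lever for 2.5 seconds, each time for the first three and on variable-ratio 2 thereafter. Finish 30 minutes after the first, or at 60 minutes if none comes.

5. Compare active-minus-inactive scores between paired rats and controls, which allows for general activity and the lever's own appeal. Outcomes vary among laboratories, so check this contrast before signing off the panels.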